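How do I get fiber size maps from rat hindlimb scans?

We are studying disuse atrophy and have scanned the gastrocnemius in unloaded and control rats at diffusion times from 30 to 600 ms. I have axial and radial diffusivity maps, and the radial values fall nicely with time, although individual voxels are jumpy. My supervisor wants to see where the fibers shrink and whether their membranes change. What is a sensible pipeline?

Accepted answer

Use the random permeable barrier model, and spend most of your effort on its free diffusivity, D0. You need constraints because different pairs of τ (membrane time scale) and ζ (membrane density) produce almost the same curve. However, simply plugging in axial diffusivity probably overestimates D0. The fit compensates with lower τ and higher ζ, giving smaller, leakier fibers that you could easily mistake for pathology.

1. Draw a large gastrocnemius region in each rat and average its radial diffusivity at each time. Fit that curve with all three parameters free.
2. Calculate fitted D0 divided by mean axial diffusivity beyond 50 ms. About 0.9 is typical of healthy human legs, but that rests on one scanner and no histology. Work out your own ratio, and check it in both groups.
3. Set each rat's D0 to the cohort ratio times its axial mean.
4. Restrict τ to a window around your regional results. Don't assume the human 350–750 ms window applies.
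5. Search 100 random dictionaries per voxel, each holding 1,000 curves with ζ of 0.1–3 and independent noise matched to your scans. Keep the median of the winners.
6. Convert to diameter using a = 2√(D0·τ)/ζ.

Then rerun at 90% and 110% of your D0. If τ sticks to its floor, suspect a high D0, and if it sticks to its ceiling, suspect a low one. Overlay your histograms on those from randomly drawn parameters, which also look convincingly biological. Check that the regional free fits tell the same story as the maps.

Base the atrophy comparison on diameter, whose ordering tolerates a shared D0 error better than its absolute value does. Tell your supervisor that these maps cannot settle the membrane question. Permeability is √(D0/(4τ)), and you have just fixed one input and boxed in the other.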